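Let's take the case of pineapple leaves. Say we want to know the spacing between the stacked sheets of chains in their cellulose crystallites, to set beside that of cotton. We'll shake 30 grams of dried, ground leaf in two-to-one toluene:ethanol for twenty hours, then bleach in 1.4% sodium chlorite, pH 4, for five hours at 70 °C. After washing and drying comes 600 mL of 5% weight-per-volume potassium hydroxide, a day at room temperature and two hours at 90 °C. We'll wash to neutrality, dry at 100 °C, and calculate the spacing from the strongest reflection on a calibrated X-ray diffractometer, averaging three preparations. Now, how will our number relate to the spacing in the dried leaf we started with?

Your number depends on whether the crystallites survive extraction with their packing intact. In native cellulose I, the strongest reflection is the (200), near 22.5° in 2θ with copper radiation, and it gives the spacing between the stacked sheets you want.

The main concern is that alkali can convert cellulose I to cellulose II, whose strong reflections near 20° and 22° belong to a different lattice. That requires hydroxide concentrated enough to swell the crystallites themselves, roughly 2.5 to 4 molar or more. Your 5% potassium hydroxide is only about 0.9 molar. Heating to 90 °C doesn't close that gap, since this swelling is favoured by cold, and a long soak doesn't substitute for concentration. The solvents remove waxes, chlorite attacks lignin, and dilute alkali extracts hemicellulose, all largely outside the crystalline cores. You should still see the native overlapping peaks around 15–16.5°, without the cellulose II peak near 12°.

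A smaller concern is that removing the matrix and drying at 100 °C can relax stresses and let neighbouring crystallites associate, slightly shifting or sharpening the peak. Removing amorphous background can also move its apparent maximum. I would roughly expect a few tenths of a degree at most, and 0.2° corresponds to only about 0.0035 nm, or 1%. Your reference is already dried leaf, so much of any dehydration shift has happened before extraction begins.

Your result should therefore be essentially the spacing in the starting dried leaf, about 0.39–0.40 nm, probably to within roughly 1%. Fit the (200) peak, apply Bragg's law, and set it beside cotton prepared and measured in the same way. I would expect the two to be close, and would not attach much biological meaning to a difference of a few thousandths of a nanometre.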